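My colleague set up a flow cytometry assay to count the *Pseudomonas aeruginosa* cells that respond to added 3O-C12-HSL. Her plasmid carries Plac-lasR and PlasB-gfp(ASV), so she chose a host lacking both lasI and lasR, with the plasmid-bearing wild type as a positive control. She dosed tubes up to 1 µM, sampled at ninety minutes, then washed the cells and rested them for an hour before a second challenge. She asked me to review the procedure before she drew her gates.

My main concern is the host. The Plac-lasR cassette may provide no detectable receptor activity, and her positive control cannot reveal this because the wild type makes its own LasR. She should use ΔlasI with chromosomal lasR intact, unless the double mutant also responds when both receive solvent or 1 µM signal for about six hours.

Her schedule is also too tight. GFP(ASV) can have a half-life near six hours, so brightness builds for hours and fades more slowly still. The first sample could miss late responders, while the second could count leftover GFP. Each challenge needs fresh, uninduced exponential cells, sampled through at least six hours.

Finally, her top tube may be below saturation. I recommended a solvent control and logarithmic steps from about 1 nM to 10 µM or beyond, followed by closer spacing near the midpoint once a plateau is clear. She should record intensity and growth alongside percent positive.

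Experience varies between labs, so she needs to check each concern in her own strains.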